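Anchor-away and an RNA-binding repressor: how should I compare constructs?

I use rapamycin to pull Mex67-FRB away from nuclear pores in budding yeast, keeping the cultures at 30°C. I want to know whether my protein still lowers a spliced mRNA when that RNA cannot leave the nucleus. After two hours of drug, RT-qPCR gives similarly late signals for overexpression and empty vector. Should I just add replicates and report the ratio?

Best answer: Replicates won't restore a depleted control. Even without heat, trapped mRNA may be destroyed by the nuclear exosome, leaving little to repress. Delete RRP6 in your anchor-away strain. Run an empty-vector time course, and harvest once old cytoplasmic mRNA has largely cleared but spliced transcript is still ample. Repression is 1 − S(construct)/S(empty vector), where S is spliced RNA normalised to SCR1 under matching conditions. Applying this to anchor-away is an inference, and labs' results are mixed, so check that the deletion raises your blocked control and that the repressor lowers it again.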